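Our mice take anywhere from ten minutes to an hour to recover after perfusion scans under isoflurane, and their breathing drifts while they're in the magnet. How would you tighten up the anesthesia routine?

I'd start with temperature, then dose. Cooling deepens anesthesia and slows recovery, so a cold mouse on a fixed vaporizer setting could explain both problems.

- Hold rectal temperature at 36.5 to 37.5 °C with feedback-controlled warm air or circulating water. Prewarm the cradle and provide heat during setup.
- Induce at 3 to 4% for about two minutes, then maintain at 1 to 1.5% in roughly 30% oxygen.
- Aim for 80 to 120 breaths per minute. Adjust by 0.1 to 0.2 percentage points and wait a few minutes, checking that anesthesia remains adequate. Gasping or rates below about 60 need a prompt reduction and an airway check.
- Standardize total anesthesia time and start perfusion imaging at a fixed point after ten stable minutes, since isoflurane and retained CO2 both raise cerebral flow.
- Apply eye ointment, give about 10 mL/kg of warm subcutaneous saline for long sessions, and supervise recovery in a warmed cage.

Log temperature, breathing and dose every five minutes for the next few mice, along with time to righting, which should usually be under 10 to 15 minutes. If warm mice still drift, check nose cone fit, scavenger suction and vaporizer calibration. Involve your vet over the hour-long recoveries, and ask about medetomidine with low-dose isoflurane if they persist, though that changes baseline perfusion.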